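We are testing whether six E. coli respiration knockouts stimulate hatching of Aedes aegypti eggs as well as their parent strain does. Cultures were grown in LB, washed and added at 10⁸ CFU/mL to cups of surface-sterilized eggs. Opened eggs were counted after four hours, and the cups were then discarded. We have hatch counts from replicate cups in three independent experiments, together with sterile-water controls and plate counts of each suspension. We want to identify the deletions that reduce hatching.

The usual approach is to compare all strains at one high density, and its flaw appears when the outcome depends on feeding. Larvae digest bacteria, so a heavy inoculum grown in rich medium probably supplies nutrients that cover for a missing pathway. A screen for larval development should therefore start near 10³ CFU/mL, with bacterial counts in water and larvae, and use 10⁸ as a rescue comparison.

Here the measurement ends when the egg opens. An unhatched larva cannot eat the suspension, and anything it eats afterward cannot change its score. We will therefore analyze the existing data in the ordinary way.

1. We will check the plate counts to confirm that all strains were delivered at comparable densities, since a weak suspension could resemble a weak hatching stimulus.
2. We will calculate each cup's hatch fraction as opened eggs divided by total eggs, and plot it by strain and experiment.
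3. We will confirm that the parent strain raises hatching above the level in sterile water. Without that difference, the assay cannot reveal a lost stimulus.
4. We will fit a binomial mixed model to opened and unopened eggs, with strain as a fixed effect and with random effects for experiment and cup.
5. We will compare each knockout with the parent, adjust for the six comparisons, and report hatch probabilities with confidence intervals.
6. We will confirm each hit by restoring the deleted gene and repeating the assay at the same density.

The conclusions will apply to hatching within four hours at 10⁸ CFU/mL, and they require no repeat from a dilute inoculum. Whether these strains can support the hatched larvae to adulthood is a separate question.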